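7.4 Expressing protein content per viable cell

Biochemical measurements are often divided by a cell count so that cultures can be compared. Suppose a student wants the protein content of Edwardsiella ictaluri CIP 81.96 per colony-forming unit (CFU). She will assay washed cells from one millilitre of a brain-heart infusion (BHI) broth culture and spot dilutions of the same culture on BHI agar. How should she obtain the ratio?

She must secure the denominator first. On ordinary BHI agar this strain yields patches, leaving nothing to divide by, however precise the protein assay. Including bovine liver catalase at 100 U/mL yields countable colonies.

Add the filter-sterilized enzyme to autoclaved agar at 45–50 °C. Incubate spotted plates at 30 °C, reading them overnight and at 48 hours. CFU/mL equals mean colonies per spot times the dilution factor, divided by spot volume in millilitres. Divide protein per millilitre of culture by this catalase-agar count.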